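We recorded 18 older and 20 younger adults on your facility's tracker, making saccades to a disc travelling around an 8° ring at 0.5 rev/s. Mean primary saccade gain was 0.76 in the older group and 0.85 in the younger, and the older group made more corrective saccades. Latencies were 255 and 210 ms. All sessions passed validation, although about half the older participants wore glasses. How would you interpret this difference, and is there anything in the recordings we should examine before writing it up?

This is probably a real age difference. Longer latencies are typical, and the extra corrective saccades suggest true undershoot, which glasses artefacts wouldn't readily produce. I'd check four things:

1. Compare gaze eccentricity after corrections. If both groups reach 8°, calibration scaling is fine.
2. Split the older group by glasses, noting varifocals, and compare gain and data loss.
3. Inspect raw traces, since noise can split one saccade into two, lowering gain and adding false corrections.
4. Separate radial from angular error, and compare groups at matched latencies, because the disc moves another 1.1° in 45 ms.

If the difference survives, report it as greater hypometria with age for this moving target. Circling at your 25°/s can itself lower gain from about 0.95 to between 0.8 and 0.85, so the younger value is unsurprising. Separating general hypometria from a greater effect of motion would need a stationary control in both groups, so add one if you can.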